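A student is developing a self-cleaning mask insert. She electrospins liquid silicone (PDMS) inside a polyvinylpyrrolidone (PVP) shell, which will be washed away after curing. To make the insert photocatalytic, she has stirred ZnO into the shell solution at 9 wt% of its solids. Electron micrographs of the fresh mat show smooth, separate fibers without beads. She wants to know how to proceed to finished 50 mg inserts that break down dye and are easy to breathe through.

Images of freshly spun coaxial fibers show a shape held by the shell, whatever the condition of the core.

**1. Do her images predict a breathable insert?**

No. With ZnO in the shell, the silicone can merge into a nearly airtight film by the end of curing and washing, even though only about 1 wt% ZnO stays behind. Particles touching liquid silicone may hinder crosslinking or encourage the layers to mix, although neither explanation is proven.

**2. How should she make the inserts?**

She should set the fiber network before it meets any ZnO.

- Spin with a particle-free shell onto a mesh at 100 °C, and cure at that temperature for 24 hours.
- Remove the PVP with three ethanol rinses.
- Immerse the supported mat in 0.1–0.35 mg/mL ZnO in isopropanol, supplying about 4–14% of the membrane's mass. Much larger amounts form aggregates.
- Calculate the bath volume as ZnO mass divided by concentration. Supplying 12% to a 50 mg mat takes 6 mg, or 20 mL at 0.3 mg/mL.
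- Graft under 365 nm light at 5 mW/cm² for two hours, then rinse and dry.

**3. How should she judge the product?**

She should first inspect fully washed mats for fusion and measure airflow, aiming for the mask range of roughly 80–180 L/(m²·s) at 100 Pa. Several particle-free controls are needed because nominally identical mats vary widely.

Dye tests come next, since even a sealed film can bleach dye well. She should choose the lowest loading that gives adequate activity against a UV-exposed, particle-free control. Around 3 wt% retained may add nothing, while around 7 wt% should be active but can make airflow less consistent. Finally, she should measure filtration separately, because alcohol removes electrostatic charge and one layer may let through about a third of submicron particles.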